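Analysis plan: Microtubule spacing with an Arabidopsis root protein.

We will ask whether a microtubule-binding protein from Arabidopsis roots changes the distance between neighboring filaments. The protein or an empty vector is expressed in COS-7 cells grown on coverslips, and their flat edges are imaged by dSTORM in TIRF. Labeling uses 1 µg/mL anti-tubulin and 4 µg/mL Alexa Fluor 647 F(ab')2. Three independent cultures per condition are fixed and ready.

We will use the standard labeling as written. Secondary concentrations of this size can defeat dSTORM in intact roots, where the wall restricts TIRF and deeper illumination adds out-of-focus fluorescence to crowded blinks. Reports on strong dilution in that setting are mixed, and anyone moving to roots should test it there. Here only the protein comes from a root. The specimen is a thin animal cell lying on glass, so that source of background is absent, and extreme dilution would risk gaps in the filaments.

1. We will block, stain, wash and postfix both conditions together, including a coverslip without primary to assess nonspecific binding.

2. We will mount samples in fresh switching buffer with fiducial beads, and choose fields without knowing their condition.

3. We will drive the dyes into sparse blinking and collect 30,000 frames per field. Routine inspection of the raw movies will confirm that spots are well separated.

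4. We will fit single emitters, correct drift from the beads, and merge events that persist across consecutive frames. Identical photon and spot-width filters will apply throughout.

5. We will estimate localization precision from photon counts, spot width, pixel size and background noise. As a cross-check, we will align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35 times that estimate.

6. We will draw perpendicular profiles across parallel filaments at fixed intervals and record distances between filament centers. Pairs too close to separate will be counted as unresolved, and their share will be reported for each condition.

7. We will summarize spacing by cell and then by culture, treating the culture as the replicate. The result will be the difference between conditions, with its confidence interval.

Fields will be excluded only for lost focus, failed drift correction, poor blinking or visible fixation damage, before condition labels are revealed.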